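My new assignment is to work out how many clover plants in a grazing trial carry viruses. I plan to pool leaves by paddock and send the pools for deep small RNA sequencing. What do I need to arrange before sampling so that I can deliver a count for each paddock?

Pooled grasses can sequence negative while most plants are RT-PCR positive, so I should check for that in clover. Scant viral small RNA from some infected plants is a better bet than dilution by healthy ones, though a few RT-PCR positives could be contamination or insect residue. One paddock's strong signal won't give me another's detection limit.

I'll keep individual extracts, list viruses from all libraries, and screen every pool by RT-PCR, negatives included, with controls and product sequencing. Then I'll get my counts by testing each plant in RT-PCR-positive pools.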